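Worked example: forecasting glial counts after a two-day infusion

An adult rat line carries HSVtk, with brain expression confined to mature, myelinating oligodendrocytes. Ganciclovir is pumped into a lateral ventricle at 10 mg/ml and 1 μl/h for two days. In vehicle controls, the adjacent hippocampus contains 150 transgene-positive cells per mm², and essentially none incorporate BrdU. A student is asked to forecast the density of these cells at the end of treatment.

First ask whether the cells carrying the enzyme can begin dividing while the drug is present. Mature oligodendrocytes are postmitotic, so the ordinary forecast of little or no loss is correct.

A low baseline division rate misleads when the targets replace their own dead neighbors. HSVtk-expressing NG2 glia appear to do this so quickly that the same infusion can remove nearly all of them from the hippocampus in two days. Here, any replacements would come from precursors that lack the enzyme while dividing, so killing cannot feed on itself.

The daily dose is 10 mg/ml × 1 μl/h × 24 = 240 μg. Multiply control density by a surviving fraction near 1 to predict about 150 cells per mm². Verify this by counting cells positive for Olig2 and a mature marker such as CC1, keeping hemispheres separate and including drug-treated wild types.

Results with HSVtk differ among laboratories, so give BrdU during the infusion to check that the expressing cells remain undivided.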